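If a screen sets a harder task than the one I care about, its rejects will include real successes. That's my note from today's reading on Cas9. Guide RNAs that perform poorly with the enzyme that cuts both DNA strands can perform well as pairs with a single-strand nickase. Possibly the full enzyme needs an additional cutting domain, or a strong partner compensates. Either way, the answer is to test the pairs directly.

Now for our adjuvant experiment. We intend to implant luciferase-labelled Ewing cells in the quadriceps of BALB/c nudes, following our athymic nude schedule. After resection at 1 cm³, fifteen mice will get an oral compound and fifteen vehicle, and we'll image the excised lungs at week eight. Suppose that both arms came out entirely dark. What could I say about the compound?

What I care about is whether a lung contains metastases. The camera sets the harder task of containing large ones, so dark lungs are my rejected guides. I'd be tempted to write that nothing spread, or that the compound made no difference, and neither would follow. A substantial benefit could lie wholly beneath the detection limit.

Moving these tumours from athymic to BALB/c nudes can eliminate the lung signal while about 60% of controls still have microscopic deposits. Size changes, probably with growth rate, while incidence apparently doesn't. Since labs report different outcomes, I'll check ten untreated mice first, taking a longer time to surgery as a warning.

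My direct test is histology, and it goes into the protocol now as the primary endpoint: all lungs fixed after imaging, with evenly spaced H&E sections from each. Fifteen per arm is also too few. For 80% power to distinguish histological incidences of 60% and 20%, I need about 23 evaluable mice in each.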